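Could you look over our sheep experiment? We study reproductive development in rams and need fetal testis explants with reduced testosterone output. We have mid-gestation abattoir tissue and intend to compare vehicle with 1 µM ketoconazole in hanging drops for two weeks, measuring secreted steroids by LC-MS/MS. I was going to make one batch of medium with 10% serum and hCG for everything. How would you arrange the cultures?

With that single batch, you could mistakenly conclude that sheep tissue is insensitive to ketoconazole. The drug only partly inhibits steroid production, and hCG may push output high enough to hide the loss. Human fetal explants make enough testosterone to show inhibition without hCG, even in the second trimester. However, the evidence on masking is limited and mixed, and you will need to check that it carries over to sheep.

1. Make your base medium without hCG or LH.
2. Share each fetus's fragments between vehicle and 1 µM ketoconazole, matching DMSO at 0.1%.
3. Set up a separate vehicle arm with 1 IU/mL hCG to test responsiveness. In the pilot, include hCG plus ketoconazole too.
4. Renew the drops completely every 48 hours, keeping one 14-day pool for each fragment.
5. Verify that unstimulated controls lie comfortably above your quantification limit. Then express suppression as 100 × (1 − treated/vehicle mean), matching both fetus and hCG condition.

If inhibition is weak even without stimulation, try a dose series with histology, since 10 µM can disrupt cords in human tissue. Adopt hCG routinely only if you need it and the drug still lowers testosterone in its presence.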